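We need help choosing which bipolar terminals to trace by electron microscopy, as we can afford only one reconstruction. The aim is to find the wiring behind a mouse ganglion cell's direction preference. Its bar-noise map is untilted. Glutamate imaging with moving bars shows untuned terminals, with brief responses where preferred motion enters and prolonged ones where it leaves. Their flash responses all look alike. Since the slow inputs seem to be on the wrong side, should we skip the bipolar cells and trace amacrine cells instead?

Your terminals differ in duration during motion but agree during flashes, which points toward a spatial difference. A bar takes longer to cross a larger field. Fields that grow toward the exit side can therefore support the very preference you see, almost as strongly as a conventional slow-to-fast arrangement. The ganglion cell's map sums those fields and need not tilt.

Before committing tissue, map each terminal with flickering black and white bars about 20 µm wide. Use several orientations, because a field elongated along the motion path also lengthens the response. Average by bar position and delay, measure width at half maximum at the peak time, and inspect the flanks for surround differences. Regress these measurements on position along the preferred axis.

Next, check that the summed fits reproduce motion responses you did not fit, as this explanation has mainly simulation behind it. Give every input the same width and recalculate selectivity, then do likewise for orientation and surround. If one change removes much of the tuning, trace terminals spanning that gradient. Amacrine cells may still contribute, but your present data do not justify dropping the bipolar cells.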